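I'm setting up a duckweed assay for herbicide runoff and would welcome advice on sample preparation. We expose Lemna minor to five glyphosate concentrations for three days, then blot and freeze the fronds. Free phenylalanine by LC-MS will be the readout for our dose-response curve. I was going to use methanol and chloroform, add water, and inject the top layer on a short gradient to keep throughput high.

Glyphosate can raise arogenate, which becomes phenylalanine when you partition with plain water. That could hide a real decline or create an apparent rise. Split the phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the top layer, and redissolve it in 80% methanol with 1 mM NaOH. Your gradient must also resolve the two compounds, because arogenate forms phenylalanine ions in the instrument. Use zwitterionic HILIC and match a standard's retention time. The effect in duckweed is uncertain, so try both preparations on treated fronds. Higher phenylalanine and lower arogenate with water indicate conversion.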